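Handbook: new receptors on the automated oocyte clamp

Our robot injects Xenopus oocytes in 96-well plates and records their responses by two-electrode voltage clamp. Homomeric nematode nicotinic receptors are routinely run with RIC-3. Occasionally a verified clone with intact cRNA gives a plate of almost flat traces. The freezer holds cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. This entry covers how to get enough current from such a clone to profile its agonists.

1. Assign wells to receptor plus RIC-3 and to a proven related receptor. These set the baseline and show that the oocytes and robot work.

2. Fill most remaining wells with three separate groups, adding only NRA-2, only NRA-4 or only EMC-6 to the baseline. This step matters most. Helpers that each restore current can reduce or abolish it when mixed, even the supposed partners NRA-2 and NRA-4, so a silent mixture excludes none of them. NRA-2 has the best support, and the other four freezer stocks are low priority.

3. Inject 12.5 ng of each cRNA in 50 nL, and record 12 to 15 oocytes per group with 100 µM acetylcholine. Expect scattered responses of tens of nanoamperes, so check that the software does not discard small peaks.

4. Compare groups on the same day, continuing to at least day three. Day two may show only half as much current.

5. Repeat the winner in another oocyte batch. The evidence behind this procedure is noisy and comes mainly from one receptor, so your ranking may differ.

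6. Add further helpers individually, keeping a combination only if it beats the best single addition. If all singles fail, try pairs, since combinations sometimes help. Equalize total RNA with an unrelated cRNA, because a drop could reflect either disturbed assembly or competition for translation.

7. If currents are still too small for curves, substitute the large intracellular loop of a well-expressing relative and screen again. This can raise current severalfold.

8. Compare the reciprocal chimera with the well-expressing parent. Loop swaps can shift EC50 values, Hill slopes and relative agonist responses, so report chimera pharmacology as approximate.

9. Leave established recipes intact, such as RIC-3, UNC-50 and UNC-74 for heteromeric levamisole receptors, because those helpers are known to work together.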